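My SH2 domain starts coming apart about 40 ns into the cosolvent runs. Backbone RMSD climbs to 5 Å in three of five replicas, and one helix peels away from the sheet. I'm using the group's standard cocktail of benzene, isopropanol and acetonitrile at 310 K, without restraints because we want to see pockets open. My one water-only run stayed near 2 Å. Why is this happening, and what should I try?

Most likely benzene is wedging into the hydrophobic core and unfolding the domain. Check whether probes enter between helix and sheet before the RMSD rises, and whether benzene forms clusters.

Rerun at 300 K with benzene at 0.1 to 0.2 M and total cosolvent below about 5% by volume. Add repulsion between benzenes if they cluster. Ten 20 ns replicas should give useful maps, provided you discard frames that lose native contacts.

The starting model could also be marginally stable, which one water run cannot exclude. Run three more, and check for truncated termini or wrong protonation if they unfold.

If peeling persists, drop benzene or add flat-bottomed distance restraints between helix and sheet with about 2 Å of slack. Loops and side chains can still open pockets.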